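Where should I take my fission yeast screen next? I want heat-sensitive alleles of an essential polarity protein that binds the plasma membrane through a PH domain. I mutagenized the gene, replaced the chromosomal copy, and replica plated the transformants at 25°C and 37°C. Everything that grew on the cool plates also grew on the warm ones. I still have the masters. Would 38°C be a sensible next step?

**Best answer:** Replica plate those masters at 33°C and 35°C too. Keep anything that grows at 25°C but fails on any warmer plate, then retest and select suppressors where it fails. Heat can trigger compensation: some budding yeast boi1 mutants fail at 35°C yet grow at 37°C, possibly because rising PI(4,5)P2 supports their weakened PH domain. Going hotter may never reveal such alleles. Whether your organism does this is unknown, but these plates will check. If nothing appears, try plasmid expression, since the boi1 alleles were recoverable on a centromeric plasmid but not by integration.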